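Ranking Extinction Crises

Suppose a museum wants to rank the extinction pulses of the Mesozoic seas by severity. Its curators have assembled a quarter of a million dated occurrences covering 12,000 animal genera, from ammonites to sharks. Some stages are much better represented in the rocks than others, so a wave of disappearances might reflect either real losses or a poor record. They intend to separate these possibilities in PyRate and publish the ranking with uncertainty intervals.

A ranking is only as sound as the preservation rates beneath it. High estimated preservation places extinctions close to last appearances, while low preservation lets them spread into later stages.

So many genera make Metropolis-Hastings too slow, and Gibbs sampling becomes necessary. It seems natural also to allow Gamma-distributed preservation among lineages with -mG. However, this combination can converge falsely, with each replicate showing a level trace around quite different rates. Poor mixing is the likely reason. How often this happens, and which way it pushes estimates, is unknown, so it cannot be repaired afterwards.

Begin by adding Permian and Paleogene occurrences to protect the interval's edges. Create ten replicates, each assigning one random age to each collection. Let -PPmodeltest select the preservation model, placing any shifts at stage boundaries, or at series boundaries for very long records. Specify -pP 1.5 0, a gamma prior distinct from -mG whose rate is learned from the data.

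Now run Gibbs with -mG omitted. Use 10 million iterations and 10% burn-in initially, lengthening runs until every effective sample size tops 200. Next, lay the ten preservation histories over one another and inspect each bin. Pooling badly mismatched runs would make computational failure look like uncertain dating. Separate chains given identical ages distinguish the two. Also plot Gibbs against Metropolis-Hastings rates and times for a tractable subset, expecting near equality.

Because Gibbs smooths diversification rates, collect each replicate's mean origination and extinction times with -ginput and analyse them in LiteRate, starting at 200 million iterations. Confirm convergence, remove burn-in, pool, and only then rank the peaks.

The publication should say that ammonites, sharks and all other lineages were treated as equally preservable. Whether this affects the ranking can be explored in smaller subsets with -mG under Metropolis-Hastings. Restoring it under Gibbs requires agreement among long independent runs.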